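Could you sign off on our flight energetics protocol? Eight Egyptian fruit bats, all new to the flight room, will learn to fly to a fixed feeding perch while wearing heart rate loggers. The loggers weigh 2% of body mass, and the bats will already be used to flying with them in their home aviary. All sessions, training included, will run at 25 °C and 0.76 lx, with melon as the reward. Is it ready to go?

Most reviewers would query the loggers, but a load that small and familiar is unlikely to stop a bat flying. I'm more concerned that you teach the task under the same restricted conditions in which you'll measure it. Cues that are enough to follow a known route can be too poor to establish one, because the newcomer has no memory to fill the gaps.

Here the restriction is light. These bats probably learn a room by sight and draw on that memory when it is dim. On your schedule, few or none may qualify within about 100 trials each. You would have hardly any usable flights, and might well blame the loggers.

So make one change before starting. Naive bats may not learn a perch's position at 0.76 lx, although they can fly to a familiar one, so teach them at about 28 lx. With the perch in its final place, let them discover the melon, then run releases from varied positions, allowing three minutes of rest after landings. Once a bat reaches 80% success on two consecutive days, retrain it at 0.76 lx in the unchanged room. Collect heart rate data only after it passes again.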